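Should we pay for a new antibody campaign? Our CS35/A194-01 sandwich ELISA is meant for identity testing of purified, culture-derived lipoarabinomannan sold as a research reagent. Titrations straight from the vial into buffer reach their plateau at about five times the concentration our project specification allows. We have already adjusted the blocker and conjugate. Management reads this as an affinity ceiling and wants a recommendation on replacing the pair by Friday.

Those curves cannot justify replacement yet. Native lipoarabinomannan carries esters, including succinate, that probably block many sites your antibodies recognize. Removing them can lower the saturating concentration roughly eight- to tenfold, enough for your target. Add one volume of 0.5 N NaOH, try two hours at 37 °C, neutralize and desalt. The accompanying lipid loss impairs adsorption to plastic, yet an antibody sandwich still comes out ahead. Support is confined to purified antigen in buffer, so verify the shift against a carbohydrate-matched native control before deciding whether to spend anything.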